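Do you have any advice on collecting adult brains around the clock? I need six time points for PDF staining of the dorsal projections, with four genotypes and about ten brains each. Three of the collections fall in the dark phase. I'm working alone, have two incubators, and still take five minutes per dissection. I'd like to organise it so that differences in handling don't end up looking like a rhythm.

Fix whole flies at each time point and dissect later, because forty live dissections would take over three hours. Try 4% formaldehyde in PBS with 0.1% Triton, rotating for two to three hours at room temperature, then wash and refrigerate. Test this on spare flies first.

Entrain the incubators twelve hours apart for at least five days, so three daytime sessions cover ZT2/14, 6/18 and 10/22. Use separate vials for each collection, and collect dark samples under dim red light into foil-wrapped tubes.

Keep fixation times identical, code the tubes, and dissect in mixed order over three or four days. Stain with one antibody mix, image at fixed settings in random order, and score blind. Swap the incubators' schedules for the repeat.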